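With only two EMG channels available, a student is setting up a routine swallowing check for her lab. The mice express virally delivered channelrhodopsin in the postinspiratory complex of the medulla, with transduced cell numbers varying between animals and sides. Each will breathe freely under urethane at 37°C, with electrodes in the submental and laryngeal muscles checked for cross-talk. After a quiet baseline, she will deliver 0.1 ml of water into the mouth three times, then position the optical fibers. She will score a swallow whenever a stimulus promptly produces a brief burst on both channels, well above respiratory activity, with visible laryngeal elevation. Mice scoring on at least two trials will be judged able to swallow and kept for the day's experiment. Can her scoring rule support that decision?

The decision is only whether each mouse can swallow, so the rule must separate swallows from other events that water in the mouth might produce.

Breathing is the first candidate, since both muscle groups can carry respiratory activity. The quiet baseline shows its size, and the rule demands a brief burst well above it. One muscle appearing on both channels would also mimic joint activation, but the electrodes are checked for cross-talk.

Other oral and airway reflexes come next. Licking or jaw movement could activate the submental muscles, and water at the larynx could provoke closure or an expiratory effort. Two channels cannot show the full pharyngeal and esophageal sequence or the pause in diaphragm activity. However, licking is rhythmic, and simple laryngeal closure or expiration would not be expected to combine a brief burst in both muscle groups with visible elevation. That combination, promptly after a natural swallowing stimulus, is characteristic of a swallow. An occasional ambiguous event cannot pass a mouse, because two trials are required, and a coincidental spontaneous swallow would still demonstrate the ability being tested.

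The channelrhodopsin raises a different possibility. Stimulating the postinspiratory complex could drive these muscles without recruiting a complete swallow, so a light-evoked burst would be harder to interpret. Here, though, the stimulus is water, and all three trials finish before the fibers are positioned. The response arises through sensory input to the animal's own swallowing circuitry, with no optical drive. Variation in transduced cell number between animals or sides therefore does not set the stimulus strength, and the check does not select mice for their response to light.

Finally, a capable mouse might be wrongly excluded. A volume of 0.1 ml is an ample stimulus for a mouse, temperature is maintained, and the rule allows one miss. Urethane may depress the reflex in some animals, but swallowing under that anesthetic is exactly what the day's experiment requires, so those exclusions would be appropriate.

None of these possibilities undermines the screen. Her scoring rule supports the decision to keep a mouse as able to swallow, and she should use it as planned.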